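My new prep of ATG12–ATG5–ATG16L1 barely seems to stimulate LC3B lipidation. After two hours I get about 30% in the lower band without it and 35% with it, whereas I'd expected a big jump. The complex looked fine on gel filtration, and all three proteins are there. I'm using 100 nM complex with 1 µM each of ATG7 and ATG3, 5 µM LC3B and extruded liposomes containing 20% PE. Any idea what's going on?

That 30% may not all be lipidated. ATG7 makes soluble AMPylated LC3B, which can run with LC3B-II and mask stimulation. Check for a lower band without ATG3, since omitting ATP removes both forms. If it's there, pellet the liposomes (180,000 × g, 30 minutes) and count only the pellet's lower band, as a fraction of total LC3B.

Both reactions may also have plateaued, hiding a rate difference. Sample at 2, 5, 10, 20 and 60 minutes, with and without complex.

1. If the complex wins early, it works. Drop ATG7 and ATG3 to 0.2 µM to widen the gap, and try 1–2 mM lipid to raise the plateau.
2. If both climb slowly together, suspect poor membrane recruitment. Use DOPE with 10–20% PS and smaller liposomes, or add WIPI2 and 5% PI3P. Check that your ATG16L1 is full length, ideally the β isoform.
3. If that fails, the prep may be partly inactive. Titrate to 500 nM, ideally beside a proven batch, and confirm that ATG12–ATG5 runs as one conjugate near 50–55 kDa. Separate ATG12 and ATG5 bands mean remaking it.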